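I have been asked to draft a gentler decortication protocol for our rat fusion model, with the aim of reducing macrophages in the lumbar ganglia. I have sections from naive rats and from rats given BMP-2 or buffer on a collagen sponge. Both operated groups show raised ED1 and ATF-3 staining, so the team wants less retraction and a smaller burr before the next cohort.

Before I change the operation, I need to know that it causes the accumulation. Every operated rat also received collagen, and a buffer-soaked sponge can draw macrophages into ganglia and nerves it probably never touches. ATF-3 cannot settle this, since surgery alone can raise it just as much while recruiting fewer macrophages. I will request identical surgery without a sponge and count ED1-positive cells per area at day 7. Surgery alone minus naive estimates what gentler handling could address. If buffer sponge minus surgery alone is larger, I should look at the implant first.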